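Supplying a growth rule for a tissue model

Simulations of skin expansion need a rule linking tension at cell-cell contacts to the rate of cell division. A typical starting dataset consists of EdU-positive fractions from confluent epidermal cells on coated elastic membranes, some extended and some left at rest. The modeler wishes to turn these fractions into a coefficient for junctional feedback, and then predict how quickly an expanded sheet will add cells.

The ratio of extended to resting fractions reflects everything that stretch does. Force enters through matrix adhesions, where it can activate focal adhesion kinase (FAK) and promote division. If junctions inhibit division at the same time, the fitted coefficient may be near zero despite substantial feedback. Sparse focal adhesion staining gives no protection against this error.

The junctional term should therefore be estimated with FAK inhibited, and its dependence on junctions tested under the same inhibition.

1. Culture the cells at confluence for about 40 hours in normal calcium. Provide extended and resting chambers for vehicle, inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown.
2. Introduce the inhibitor two hours ahead of extension and maintain it throughout, in resting chambers too. Titrate PF-573228 from 10 µM to the minimum effective dose that leaves cells attached and proliferating measurably.
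3. Maintain 20% uniaxial extension for six hours, followed by two further hours of extension with 10 µM EdU.
4. In parallel chambers, image phospho-FAK Tyr925 at the basal surface. Verify that extension increases it and that the inhibitor prevents the increase. If both FAK and EdU are unresponsive, examine strain transfer.
5. Compute R, the extended fraction over its matched resting fraction, for each group and experiment. Compare log R across at least four independent experiments.

Masking is indicated when R is about one with vehicle, drops with inhibitor, and recovers when α-catenin is also depleted. The difference in log R between control and α-catenin knockdowns, both inhibited, then estimates the junction-dependent effect. It applies to this strain, since junctional force has not been measured. The model needs a separate term for matrix signaling.

As a cross-check, activate RhoA in unstretched cultures and confirm that vinculin is recruited to junctions rather than matrix adhesions. Growth inhibition should be lost in isolated cells or at about 40 µM calcium.

Support for cancellation is limited, and laboratories disagree even about the sign of junctional feedback. Leave that sign free, and repeat the measurement with a different FAK blockade before trusting the predictions.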